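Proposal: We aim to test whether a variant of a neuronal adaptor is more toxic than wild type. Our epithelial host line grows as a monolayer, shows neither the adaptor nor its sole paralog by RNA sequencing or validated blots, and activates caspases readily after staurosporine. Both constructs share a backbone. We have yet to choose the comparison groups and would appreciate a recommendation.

Review: Some immortal lines resist apoptosis, but the staurosporine response shows that yours can report it. With any host chosen for lacking a protein, I also ask whether a relative supplies the same function. Where one is abundant, added wild type can turn toxic, probably by raising their joint activity too far, and a damaging variant no longer stands out. That depends on the relative being expressed, and your only candidate is undetectable as both RNA and protein.

There is thus nothing to knock down, and the conventional design is appropriate. Transfect empty vector, wild type and variant, confirm matched expression, and measure viability and caspase activation. Normalise to vector and compare the two constructs across independent experiments.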